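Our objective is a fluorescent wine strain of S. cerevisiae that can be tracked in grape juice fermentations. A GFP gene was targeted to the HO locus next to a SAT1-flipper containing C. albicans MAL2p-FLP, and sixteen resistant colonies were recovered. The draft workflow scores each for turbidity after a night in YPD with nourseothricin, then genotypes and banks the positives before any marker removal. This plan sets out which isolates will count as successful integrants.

Turbidity will be dropped as a criterion. This cassette supports S. cerevisiae poorly in liquid nourseothricin even when growth on selective plates is good, so a thin culture could exclude a correct integrant. Drug-free broth is an unsafe substitute, because leaky FLP expression may let marker-free cells build up.

All expansion will take place on YPD agar with 10 or 75 µg/mL nourseothricin, at a level that suppresses the unmodified wine strain. After streaking for two to three days at 28–30 °C, one colony per isolate will be grown as a 2 × 2 cm selective patch for another day or two. Scrapings will go into water for genotyping and into 15% glycerol for banking at −80 °C.

An isolate will qualify if it regrows on selective agar and yields both expected junction products. We will also run PCR across the cassette to detect excision, which junction tests would miss.

The broth effect is known only qualitatively, from W303. To see whether our background shares it, we will inoculate one verified isolate into broth and onto agar at the same dose.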